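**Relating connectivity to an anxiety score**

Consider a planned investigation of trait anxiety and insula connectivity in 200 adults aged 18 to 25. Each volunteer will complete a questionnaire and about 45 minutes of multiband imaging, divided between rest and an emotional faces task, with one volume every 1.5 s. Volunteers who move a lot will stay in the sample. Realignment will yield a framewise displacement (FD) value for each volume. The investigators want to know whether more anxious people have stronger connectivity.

The customary safeguard is to correlate anxiety with mean FD and dismiss motion if the correlation is small. This examines only part of the record. In such data, about half the variance across FD features reflects overall magnitude. Further dimensions, reproducible across Trio and Prisma scanners, describe spikiness, frequency content and autocorrelation.

A fuller assessment uses twelve features per run. The distribution of displacements is described by its mean, median, standard deviation, skewness and log maximum, together with the shape and log scale of a gamma fit. Frequency content is measured with a maximal overlap wavelet transform, which supplies the variance fraction at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to variance at 0.005–0.01 Hz. Persistence is described by the three Hurst estimates of the MATLAB function wfbmesti.

The analyst averages each feature across runs, an important step because the frequency and persistence measures are comparatively unreliable in a single run. The averages are standardized and submitted to principal component analysis. About five components retain nearly all their variance.

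Three tests follow. The first relates the features and components to anxiety. No overall association is detectable in young adults of this kind, although a particular sample may differ. The second asks whether they predict insula connectivity after mean FD is controlled. The third and most informative compares the anxiety slope adjusted for mean FD with the slope adjusted for mean FD and the components together.

A reduced slope has two possible readings, because the components may remove either artifact or real trait variance. Their superiority as a correction remains an open question. Both slopes therefore belong in the report. When they agree and the first two tests reveal nothing further, the investigators should proceed with mean FD.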